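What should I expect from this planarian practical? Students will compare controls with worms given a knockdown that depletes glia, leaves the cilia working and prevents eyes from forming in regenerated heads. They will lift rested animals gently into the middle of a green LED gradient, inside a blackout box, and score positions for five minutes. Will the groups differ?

Best answer: Stray classroom light is the common worry, but your box takes care of that.

Testing only rested animals might also give one pause, since a missing support system can go unnoticed until it is worked hard. Glia-depleted worms with intact eyes can find darkness almost normally, then falter after about 20 minutes of shaking under a lamp. For rest to conceal a defect, however, the animal must be able to do the task at rest.

Yours have no eyes, which planarians need to steer by green light. Their body-wide sensitivity to ultraviolet won't help here. Expect controls to gather on the dark side while knockdowns show little preference. Prior stimulation adds little when worms already fail at baseline, so run the rested assay as planned.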